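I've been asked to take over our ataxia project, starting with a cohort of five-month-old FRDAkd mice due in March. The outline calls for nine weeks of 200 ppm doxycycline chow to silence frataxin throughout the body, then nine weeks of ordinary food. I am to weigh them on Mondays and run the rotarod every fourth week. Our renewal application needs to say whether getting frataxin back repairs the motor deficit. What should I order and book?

Changing the food does two things: it releases the knockdown and removes a drug. These mice can get heavier and steadier while brain, heart and muscle remain badly depleted, so a rebound won't answer our question. Treated wild types won't settle it either, since doxycycline might stress only deficient animals.

Labs get differing results, so I need spare mice for blots when improvement begins. I'll take cerebellum, cortex, heart, muscle and liver, including wild-type and still-induced samples.

Above all, I need frataxin restored with the drug still present. That means shRNA-resistant transgene, empty-vector and vehicle groups, matched on weight and rotarod time and injected at week 10. Recovery with the transgene alone would show that frataxin suffices. Failure wouldn't convict doxycycline, because the vector could miss the right cells or do offsetting harm.

Intravenous AAV8-frataxin at 3 × 10^14 vg/kg overloads the heart and is lethal, and safely normalizing the brain remains unsettled. I'll order vector for 0.5 × 10^14 vg/kg, book expression blots before any increase, and buy enough medicated chow for all eighteen weeks.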